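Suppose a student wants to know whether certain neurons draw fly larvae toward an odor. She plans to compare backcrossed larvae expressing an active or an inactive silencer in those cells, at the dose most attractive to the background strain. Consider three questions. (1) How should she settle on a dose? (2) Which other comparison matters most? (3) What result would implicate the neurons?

1. She should use a dose that clearly attracts the genetic controls, trying higher ones if they respond weakly. Despite backcrossing, controls can fall short where the background strain responds maximally.

2. She needs the active silencer without a driver. That strain may itself lower attraction, which the inactive version would not reveal. Background or batch differences could also weaken controls, so she should test all genotypes together.

3. She should conclude that the neurons contribute only when silenced larvae are significantly less attracted than both the driverless active line and the driver with inactive silencer.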